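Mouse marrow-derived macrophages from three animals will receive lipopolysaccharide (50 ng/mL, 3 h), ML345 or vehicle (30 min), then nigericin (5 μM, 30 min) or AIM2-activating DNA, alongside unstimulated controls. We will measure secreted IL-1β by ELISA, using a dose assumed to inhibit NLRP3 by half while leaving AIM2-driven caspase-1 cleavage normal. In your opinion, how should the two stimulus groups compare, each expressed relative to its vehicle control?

Let's follow both arms from priming. We add ML345 after three hours of lipopolysaccharide, when much of the pro-IL-1β is already made, so it has little opportunity to change the supply. Nigericin then activates NLRP3 through potassium loss, while cytosolic DNA activates AIM2, which needs no NLRP3 in mouse macrophages. From ASC and caspase-1 onward, the routes are shared.

Could ML345 simply be harming the cells? To halve release that way, it would have to disable a large fraction of them within about an hour. We would then expect AIM2-driven caspase-1 cleavage to suffer too, yet at our dose it stays normal. Toxicity is therefore an unlikely explanation.

We should also consider the carriers. DMSO can dampen NLRP3 at high concentrations, but at a typical 0.1%, matched in the controls, it should matter little. Transfection lipid can provoke some NLRP3 activity, but for that to pull the DNA arm down even 10%, it would have to supply a fifth of the signal. With a strong AIM2 stimulus, that is unlikely.

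So we expect IL-1β at roughly 50% of vehicle with nigericin and close to 100% with DNA, normalising within each animal, with unstimulated cells near background.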